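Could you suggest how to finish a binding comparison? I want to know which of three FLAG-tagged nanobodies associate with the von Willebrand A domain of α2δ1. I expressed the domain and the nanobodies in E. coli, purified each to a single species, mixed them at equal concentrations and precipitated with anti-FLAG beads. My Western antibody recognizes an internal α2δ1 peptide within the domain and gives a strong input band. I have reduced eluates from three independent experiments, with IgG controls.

Your one antibody is enough for this comparison. A single probe can mislead when tissue contains differently modified pools of a protein, as may happen with heavily glycosylated native α2δ1. A partner could then bind a pool that the antibody misses, and you would need antibodies to separate epitopes. Your domain is a single purified species from E. coli, whose ordinary expression strains do not add N-linked sugars. Every nanobody was offered the same polypeptide, so the input band shows that the bound material is detectable too.

Go ahead with a standard blot.

1. Run the input, the IgG control and equal fractions of the three eluates on one gel. Include a precipitation without nanobody to check for sticking to the beads.
2. Probe with your antibody, using a secondary that avoids comigrating IgG chains.
3. Probe for FLAG to confirm that each nanobody was captured.
4. Using unsaturated exposures, subtract background and divide the domain signal by the FLAG signal.

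Call a nanobody a binder if it reproducibly recovers more domain than the controls do.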